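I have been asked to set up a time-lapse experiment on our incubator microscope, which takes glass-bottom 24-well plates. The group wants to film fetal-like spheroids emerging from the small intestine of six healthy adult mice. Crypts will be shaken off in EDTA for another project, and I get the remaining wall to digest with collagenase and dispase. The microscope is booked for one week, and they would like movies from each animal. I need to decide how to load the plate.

Most people would stir the pellet into Matrigel and put a small dome on the glass. With this digest, that could leave about four of my six mice with nothing to film. These cells start far more reliably if they first attach to a gel surface. Precoating the glass will not supply that step if the cells arrive suspended in gel.

So I will set 150–200 µL Matrigel per well at 37°C, then add the washed cells in 250 µL liquid EGF/Noggin/R-spondin (ENR) medium. They get one hour in the incubator to attach. Only then will I gently remove the liquid and loose material, cover with 100–150 µL Matrigel, and let it set. I will feed 500 µL ENR with 10 µM Y-27632, changing at 48 hours to basal medium, renewed every other day. Cysts should show around day six.

The supporting evidence comes from one laboratory, so I will rehearse before the booking, splitting a digest between this format and domes. That will also show whether the objective can focus through the bottom layer.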